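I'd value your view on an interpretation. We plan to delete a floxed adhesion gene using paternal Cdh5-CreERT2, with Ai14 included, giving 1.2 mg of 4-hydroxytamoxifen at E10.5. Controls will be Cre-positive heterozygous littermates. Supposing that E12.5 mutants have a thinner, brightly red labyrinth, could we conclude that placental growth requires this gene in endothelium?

Your attribution rests on a single promoter choosing which cells get altered. Such selectivity holds only where it has been examined, because other tissues can contain other cells using the same genes. The markers that isolate glial progenitors from spinal cord, for instance, mostly retrieve neurons from embryonic rat dorsal forebrain.

In your case, endothelium could take the blame for a trophoblast defect. That pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, probably owing to Cdh5 expression there, while MCT4-positive layer II escapes. Your red labyrinth would include the borders of maternal spaces, alongside fetal endothelium and about 70% of blood progenitors.

Image tdTomato with both MCT1 and MCT4 by confocal, with Endomucin on adjacent sections. Then test for loss of your gene's product in each labelled compartment, since Ai14 recombines readily and doesn't prove deletion elsewhere. Until then, attribute the phenotype to cells targeted by the driver, explicitly including trophoblast as a candidate.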